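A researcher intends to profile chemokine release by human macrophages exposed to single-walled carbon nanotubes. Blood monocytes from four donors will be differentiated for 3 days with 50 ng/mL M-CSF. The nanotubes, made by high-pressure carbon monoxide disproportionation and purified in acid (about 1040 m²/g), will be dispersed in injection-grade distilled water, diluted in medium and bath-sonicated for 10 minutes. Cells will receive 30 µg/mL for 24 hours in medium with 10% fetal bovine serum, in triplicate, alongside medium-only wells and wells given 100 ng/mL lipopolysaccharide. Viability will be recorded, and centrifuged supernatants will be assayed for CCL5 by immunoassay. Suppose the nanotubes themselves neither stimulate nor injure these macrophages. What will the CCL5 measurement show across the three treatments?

Let's imagine that the nanotube wells give a misleading value while viability, medium and lipopolysaccharide controls all look right. We would need something that enters or leaves with the tubes.

We could first suspect endotoxin, which would raise CCL5 without killing cells. Reaching roughly 0.1 ng/mL would take about 3 ng per milligram of nanotubes. Careless handling could supply that, but high-temperature synthesis, acid purification and injection-grade water leave no obvious source. We would test the stock before believing any increase, but we have little reason to predict one.

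We could also lose CCL5 by adsorption, since it is a basic protein and the tubes are spun out before assay. At 30 µg/mL and 1040 m²/g, we have about 0.03 m² per millilitre, enough for roughly 30 to 100 µg of protein. Serum supplies roughly 4,000 µg per millilitre and coats that surface before much chemokine is secreted. Selective binding could still remove some CCL5, but with unstimulated cells it would only lower an already low value. Spiking CCL5 into cell-free nanotube medium would measure this loss, which matters chiefly if we want to exclude a weak response. Centrifugation and the usual assay washes should leave little optical interference.

We therefore expect low CCL5 in the medium-only wells, about the same or slightly less with nanotubes, and a large increase with lipopolysaccharide. Absolute amounts will vary among the four donors, but that pattern should hold.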